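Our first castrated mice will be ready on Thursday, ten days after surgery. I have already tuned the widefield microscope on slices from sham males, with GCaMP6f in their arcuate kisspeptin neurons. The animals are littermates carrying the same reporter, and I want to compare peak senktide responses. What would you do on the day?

Most people would reload the sham settings, but those can saturate the camera during senktide. After castration, these neurons can be severalfold brighter at rest, even with apparently similar indicator protein and no extra events. The exact factor is uncertain, so first try your strongest stimulus on spare slices from each group. If no illumination suits both, keep exposure and gain fixed and match baselines by adjusting the light, starting with the 90th percentile pixel below about 30% of full scale. Record delivered power and verify that no cell clips.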